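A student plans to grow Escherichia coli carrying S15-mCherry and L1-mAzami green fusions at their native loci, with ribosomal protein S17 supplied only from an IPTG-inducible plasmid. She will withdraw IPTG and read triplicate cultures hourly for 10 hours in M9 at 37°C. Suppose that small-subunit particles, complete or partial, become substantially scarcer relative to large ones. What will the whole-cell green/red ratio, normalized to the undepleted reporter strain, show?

Let's put green over red on the board: L1 marks large subunits and S15 marks small ones. Both bind rRNA directly, so they also label partial particles. Since complete and partial small particles together become scarcer, we have a real imbalance to detect.

Our worry is that whole-cell fluorescence counts unbound protein too. If S15-mCherry kept accumulating without a home, the ratio could stay flat. But free S15 represses translation of its own mRNA, and L1 similarly regulates its operon. Fusions at the native loci should retain that feedback, so surplus S15 turns down red synthesis while L1 production continues as large-subunit rRNA is made. To erase the signal, free red protein would have to replace nearly all the missing bound protein, which is unlikely with that feedback operating.

We should also allow for timing. Existing S17 must be used up, old ribosomes must be diluted, and new fluorophores must mature. Released mCherry may persist as well. These effects delay and soften the change, but ten hours should allow it to emerge.

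We therefore expect the normalized green/red ratio to start near 1 and rise above it after a lag, probably of a few hours, although the rise may understate the particle imbalance.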